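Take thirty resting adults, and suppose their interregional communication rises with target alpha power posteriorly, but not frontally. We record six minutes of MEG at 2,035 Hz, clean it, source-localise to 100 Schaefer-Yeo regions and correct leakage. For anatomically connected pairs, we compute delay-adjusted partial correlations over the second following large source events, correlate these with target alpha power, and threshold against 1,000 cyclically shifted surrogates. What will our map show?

A delay-adjusted partial correlation responds to waveform similarity between two reconstructed sources, after the conditioning signals are removed. Real transmission contributes, but so can shared rhythms and measurement quality.

Strong alpha makes a one-second window more autocorrelated, increasing chance correlation magnitudes. Even without communication, an unthresholded map of magnitudes could therefore favour posterior cortex. Cyclically shifting regions relative to one another and recomputing the measure preserves each target's alpha bursts, so the surrogates contain this effect too. With no coupling or residual mixing, little should survive beyond chance.

Signal quality is less completely controlled. Strong alpha lifts posterior sources above noise, making constant coupling or residual leakage more visible, while weaker frontal signals could hide a relationship. This could exaggerate the contrast, but here the posterior dependence is real by assumption and there is no frontal dependence to hide. Leakage correction reduces spurious mixing and may attenuate short-delay coupling, although six minutes in thirty adults should leave useful sensitivity.

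Sampling or parcellation would have to distort a lobe-scale pattern to change the answer. Samples are about 0.5 ms apart, against an alpha cycle of roughly 100 ms, and 100 parcels readily separate occipital from frontal cortex. Atlas choice should mainly move boundaries.

The map should show positive, above-surrogate correlations for occipital and parietal targets, fading to weak or nonsignificant values frontally. That would recover the supposed pattern, although the map alone would not establish that alpha causes the increased communication.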